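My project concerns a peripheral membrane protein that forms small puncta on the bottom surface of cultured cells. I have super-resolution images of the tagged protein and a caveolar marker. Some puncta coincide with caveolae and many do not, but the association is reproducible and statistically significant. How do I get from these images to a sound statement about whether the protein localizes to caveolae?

Partial overlap like this can arise in two ways. A protein may bind a subset of caveolae, or it may occupy clathrin-coated structures, which often lie against them. Since caveolae are about 100 nm across and STED resolves around 40–60 nm, either arrangement can mark roughly a fifth of them. Both can look significant against randomized coordinates or an evenly distributed membrane probe. You need a clathrin channel in the same image and a score for every caveola.

Begin by unroofing to eliminate signal from the cell interior. Direct 2% paraformaldehyde through a 19-gauge needle at cells in 70 mM KCl, 30 mM HEPES (pH 7.4), 5 mM MgCl2, and 3 mM EGTA, and follow with 4% paraformaldehyde. Detect a GFP tag with an Atto647N nanobody and caveolin1 with rabbit antibody and Alexa594, using 775 nm depletion. Detect clathrin heavy chain with mouse antibody and Alexa488, using 592 nm depletion. Prepare matching references with cavin1 for caveolae and dynamin2 for clathrin association.

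Find the share of caveolin1 spots that have candidate signal above background within about 75 nm of their centers, and examine clathrin structures out to their rims. Then make the crucial comparison by computing that share separately for caveolae close to clathrin and isolated from it. Try 100–150 nm from the clathrin edge as the dividing distance, and shift it to test robustness, as no cutoff is established. Also align about 100 caveolae and compare averaged radial profiles with caveolin1, checking individual spots for minority binding.

You can claim localization when the signal matches caveolae, holds at isolated ones, and exceeds chance and dynamin2. Signal found solely next to clathrin leaves the question open. Back up your finding with endogenous staining and, if it is ambiguous, correlated platinum replica electron microscopy. Absence from fixed sheets cannot rule out rare, transient, or washable binding.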